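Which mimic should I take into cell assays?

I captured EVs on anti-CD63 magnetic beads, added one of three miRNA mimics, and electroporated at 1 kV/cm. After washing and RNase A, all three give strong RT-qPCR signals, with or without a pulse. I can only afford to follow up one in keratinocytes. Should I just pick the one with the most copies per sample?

Don't rank them yet. Mimic sticks to antibody beads and partly survives washing and RNase, so your winner could simply be the stickiest. Harsher cleanup helps little. Repeat with the EV-beads blocked in 25 µg/mL poly(A) RNA for 5 minutes before adding mimic, and leave the carrier in. Check that the unpulsed signal falls, then compare 0, 1 and 3 kV/cm, since the strongest field may load more. Choose by reference-normalised enrichment over equally blocked, unpulsed controls. These starting values have narrow support, and elution and delivery to cells remain untested.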